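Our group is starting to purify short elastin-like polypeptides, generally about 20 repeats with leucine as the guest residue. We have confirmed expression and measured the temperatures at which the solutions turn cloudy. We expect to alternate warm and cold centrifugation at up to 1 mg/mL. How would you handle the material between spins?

Plan for cooling alone to be insufficient. Such short, hydrophobic chains can remain insoluble well beneath their assembly temperature and be lost in the cold pellet, even where longer ones recover readily.

Spend as little time above the transition as possible. Immediately resuspend each warm pellet in ice-cold buffer, preferably using over 2.5 mL per milligram to stay under 0.4 mg/mL. Then bath sonicate on ice for an initial 30 minutes before spinning cold. Results elsewhere are mixed, so first spin an aliquot and check by gel which fraction holds your protein.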